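When does a signal stop meaning that its source is there? In PET imaging, injected cells carry a radioactive metal. After they die, the metal circulates and collects in bone, exaggerating their numbers. Continued treatment with a metal-binding drug lets much of it be excreted.

In secretion assays, each cell occupies a small open particle coated to catch antibody. Antibody from other cells can land there during loading and create a false positive, unless a dissolved blocker reaches it first. Both errors arise because released material is retained and still detected.

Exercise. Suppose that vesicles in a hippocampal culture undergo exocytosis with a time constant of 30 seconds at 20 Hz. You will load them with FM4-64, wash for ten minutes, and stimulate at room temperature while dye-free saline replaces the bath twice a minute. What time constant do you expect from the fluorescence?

Solution. The calculation depends on a released label actually leaving. If it is held nearby, the source seems to last longer than it does. Retrieved membrane can hold dye much as bone holds metal or a particle holds stray antibody. Expect 30 seconds or longer. The observed rate is roughly the true rate multiplied by the fraction lost per fusion, so losing half would give about 60 seconds.

That fraction must be checked locally, because laboratories obtain differing results. Bath exchange does not ensure that FM4-64 escapes before retrieval, as a valid measurement requires. Include about 1 mM Captisol or Advasep-7 as a scavenger. Unlike the antibody blocker, it must remain during the measurement itself. The time constant should then approach 30 seconds. Accept it once FM2-10, which dissociates much sooner, gives no shorter value with the same scavenger.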